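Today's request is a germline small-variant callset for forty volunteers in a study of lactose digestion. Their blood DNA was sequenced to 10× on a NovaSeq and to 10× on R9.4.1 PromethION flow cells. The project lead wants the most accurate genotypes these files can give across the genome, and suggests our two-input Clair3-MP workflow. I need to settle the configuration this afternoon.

Noisy long reads help or hurt depending on how much the short reads already establish. With Illumina at 20× or 30×, a thin Nanopore layer clouds good calls and can double or triple the mistakes. Our Illumina is just 10×, well under the rough 15× boundary, so many sites lack evidence and even shallow Nanopore should help. I'll use both inputs as suggested. Since reports from other groups vary, I'll confirm on a held-out reference sample at matching coverage that the combined F1 beats each platform's own.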